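A T cell with little receptor on its surface can slip through a gate built to exclude it. If you're counting mouse innate lymphoid cells with a Rorc lineage reporter, that matters, because the far more numerous T cells carry the reporter too.

Now take the newborn gerbil's cochlea. A vector with a supposedly neuronal promoter can label most inner hair cells, perhaps through high local dosage, and thin sections contain too few of them to make this obvious. In each case, the label seems exclusive until someone inspects the other cells.

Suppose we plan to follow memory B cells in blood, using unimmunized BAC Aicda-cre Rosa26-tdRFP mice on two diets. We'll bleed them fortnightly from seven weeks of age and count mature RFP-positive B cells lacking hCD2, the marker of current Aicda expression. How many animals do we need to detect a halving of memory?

RFP is our trusted label, and naive B cells are the abundant outsiders. In young spleens, cells labelled during development can account for most of this gate, even with transitional cells excluded, because their descendants stay red. If only a fifth of our count were memory, halving memory would lower it by just a tenth. We could easily miss that.

Findings vary among laboratories, and for blood this is a suspicion, so begin with a pilot. Compare labelling in splenic transitional T2 cells with that in mature B cells from the same animal's spleen and blood. Similar fractions would mean that red alone says little about memory. Count labelled cells that are also IgM⁻IgD⁻ and IgG- or IgA-positive, accepting the loss of unswitched memory, and calculate group size from the mean and variance of that count.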